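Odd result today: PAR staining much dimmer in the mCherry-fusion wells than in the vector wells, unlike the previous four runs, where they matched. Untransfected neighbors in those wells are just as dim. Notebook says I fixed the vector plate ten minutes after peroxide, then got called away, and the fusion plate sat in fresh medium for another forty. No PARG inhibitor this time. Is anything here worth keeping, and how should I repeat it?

The extra forty minutes almost certainly explains it. PAR peaks within about five to fifteen minutes of peroxide, and PARG removes most of it soon after washout, especially with no inhibitor present. The equally dim untransfected neighbors point to the plate's handling rather than the fusion protein.

Keep the images with a note of the timing, but exclude the comparison between plates. Your four earlier runs still stand. You can compare mCherry-positive cells with their neighbors within the delayed plate, since they share the same history. Their similarity argues against the fusion greatly prolonging PAR, though signal near background can't reveal faster clearance.

For the repeat, I would do the following.

1. Put vector and fusion on the same plate, with two or three wells each and untreated controls, so any delay affects both equally.
2. Use freshly diluted peroxide at your usual dose, and have the fixative ready before adding it.
3. Fix at ten minutes, using the same method as before. If you stagger additions, fix in the same order and at the same intervals.
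4. Match the PARG inhibitor conditions of the earlier runs. If you used one, restore it at the same concentration and timing. A typical choice is 1 µM PDD00017273, added 30 to 60 minutes beforehand.
5. Include a well pretreated with 1 to 10 µM olaparib for an hour to define background.
6. Image at identical settings and measure nuclear PAR in transfected and untransfected cells separately, treating each experiment as one replicate.

I expect the wells will match again. If the fusion wells are still dim, neighbors included, check cell density and transfection toxicity, since denser wells consume peroxide faster.

If you're curious about turnover, add a recovery series at 0, 10, 20 and 40 minutes after washout without PARG inhibitor. Use one plate per time point with both constructs on each, which also keeps fixative vapor away from live cells.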